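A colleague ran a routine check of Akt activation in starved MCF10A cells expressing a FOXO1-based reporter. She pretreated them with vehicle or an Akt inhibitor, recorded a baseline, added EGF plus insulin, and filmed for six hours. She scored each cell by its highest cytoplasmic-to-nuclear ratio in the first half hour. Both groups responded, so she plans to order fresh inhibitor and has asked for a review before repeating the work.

The drug may be working perfectly. For about an hour after this stimulus, the reporter can leave the nucleus even with Akt fully blocked, probably through other kinases. Her score falls entirely within that period.

She should rescore each cell as its median ratio over 90-360 minutes minus its baseline median. Effective inhibition produces a passing rise followed by a low trace, while vehicle cells remain high. She should confirm the window with a second, distinct Akt inhibitor, and question the dose or stock if treated cells stay elevated late.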